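What can a preparation do besides its job? Hydrochloric acid, used to remove a protecting group from a very electron-rich brominated ring, can also leave the bromine missing or replaced by chlorine. The acid probably reverses the original bromination, and the intended compound ends up mixed with close relatives.

Similarly, blood cell lysate used to make a protein can also attach phosphates to it. In a later degradation assay, this head start helps more molecules reach a protected state, so the degradable fraction reads low. Both preparations alter what they were meant simply to deliver.

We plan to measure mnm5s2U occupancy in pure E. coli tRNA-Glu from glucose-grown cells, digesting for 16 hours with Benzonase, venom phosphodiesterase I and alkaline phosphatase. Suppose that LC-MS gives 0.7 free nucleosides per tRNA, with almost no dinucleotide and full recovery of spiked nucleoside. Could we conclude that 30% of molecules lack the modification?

Again a reactive step precedes the count, and anything that it diverts will seem never to have existed.

| Case | Treatment | Reads low |
|---|---|---|
| Ring | Acid | Bromide product |
| Protein | Lysate | Degradable fraction |
| tRNA | Digestion | Free mnm5s2U |

The shortfall therefore needn't be biological. Extensive digestion can release mnm5s2U as an unidentified product 154 Da heavier, apparently through cleavage of the dinucleotide. The spike, already free, never undergoes that cleavage. Evidence is limited, and no correction factor or established preventive treatment exists.

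Extract m/z 458.1 ± 0.2 across the chromatogram, alongside 304.096 and the dinucleotide at 610.121. Confirm it by isotope pattern, base fragments and an enzyme-only blank. Sum the three areas, each divided by its own response factor, or else report occupancy as at least 0.7.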